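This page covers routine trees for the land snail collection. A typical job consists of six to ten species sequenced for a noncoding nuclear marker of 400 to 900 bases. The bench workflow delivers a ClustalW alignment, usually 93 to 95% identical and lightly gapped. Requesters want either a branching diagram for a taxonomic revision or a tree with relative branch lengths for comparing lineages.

The usual temptation is to trust such a similar alignment and model its indels for extra signal. However, ClustalW collapses some unrelated bases into single columns, and the resulting false histories can cancel or slightly reverse the topological gain.

1. Default to gaps as missing for branching diagrams, because high identity does not certify the columns.
2. Consider the indel model for relative branch lengths, because that advantage can withstand alignment error.
3. Examine gap lengths before using it. It counts every gapped position separately, so three-base or longer gaps undermine both uses.
4. For important jobs, simulate families on known trees, remove gaps, and realign with the bench settings. Match the snail data's identity and gap content after realignment, since aligning can conceal gaps.
5. Run both treatments on true and realigned versions. Calculate 100 × (indel − missing) / max(indel, missing) from topology success rates, and bootstrap over trees. Follow the realigned value, because real samples pass through the aligner.
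6. Report small margins cautiously, since these defaults rest on limited simulations and guarantee nothing for one marker.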